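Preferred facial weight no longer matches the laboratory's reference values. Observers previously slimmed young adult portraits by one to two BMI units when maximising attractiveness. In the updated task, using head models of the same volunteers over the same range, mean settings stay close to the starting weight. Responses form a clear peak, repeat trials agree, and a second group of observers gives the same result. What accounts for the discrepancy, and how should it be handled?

The likeliest cause is the change from portraits to head models. Young men's faces tend to be set roughly 1.5 BMI units heavier in 3D front and half-profile views than in frontal photographs, enough to erase the slimming. Why is uncertain, and the size may differ for your faces and viewer. The clear peak and agreement across trials and observers argue against noise or indifference, although a systematic bias would replicate too.

Two such biases are worth checking. The virtual camera may differ from the real one: a close viewpoint narrows the sides of the face relative to its centre, leaving less to slim. Match the original camera distance, lighting and displayed size. Alternatively, the new transform may change shape more per nominal BMI unit, or look unnatural when thinned. Compare cheek and jaw widths at equal steps, and rescale against the prototypes' measured BMI difference. If trials always open at the original weight, randomise the start to exclude anchoring.

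To separate these, have about 30 observers adjust the portraits, matched frontal renders and full models in counterbalanced order. If slimming returns for both model versions, the viewing setup was responsible. If it returns only for the stills, depth or additional views matter. If it returns for neither, examine the transform, skin texture and any missing hair or neck.

Should the difference survive matching, report the mean paired difference as a format effect and establish separate reference values for the models. Test each format against the starting weight before pooling, and don't assume either better reflects real-life preferences. Keep the portraits for comparisons with earlier work.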